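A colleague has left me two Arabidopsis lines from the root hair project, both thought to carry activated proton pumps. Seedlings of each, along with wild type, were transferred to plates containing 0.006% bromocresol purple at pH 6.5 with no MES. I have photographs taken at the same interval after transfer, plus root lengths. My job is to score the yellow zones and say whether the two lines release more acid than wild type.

My first thought is whether these plates suit the question. When hair length is the readout, activated roots can acidify weak medium and curtail their own hairs, so I would run 10 mM MES beside the usual 0.5 g/L. But nobody is asking for hair lengths from these plates. The pH change is the measurement, and strong buffer would hide it. I will use them as they are.

The dye turns yellow near pH 5.2. With genotype labels concealed, I will apply one colour threshold to all photographs and measure the yellow area around each root. I will divide by root length so that a bigger root does not win simply through size, and check that agar far from the seedlings has kept its starting colour.

Then I will compare each line with wild type, using plates as replicates. Consistently more yellow per unit of root supports greater net acid release. I will describe the result as semiquantitative, since a dye halo does not give a proton flux.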